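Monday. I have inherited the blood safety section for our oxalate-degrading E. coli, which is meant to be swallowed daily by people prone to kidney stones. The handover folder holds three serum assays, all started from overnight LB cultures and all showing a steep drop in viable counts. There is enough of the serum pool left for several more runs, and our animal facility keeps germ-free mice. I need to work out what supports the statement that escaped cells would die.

First I must grow the strain in M9 with 0.4% glucose, beside a fresh LB culture, and challenge both. The folder only tells me about cells raised in rich broth. Those could die while the same strain from minimal medium multiplies, which would overturn our statement.

Could I just add bile to LB, or grow it anaerobically? I can't assume that either would substitute. I'll wash the starter to limit nutrient carryover and keep casamino acids, yeast extract and iron out of the M9. Both controls need both media too.

After matching growth phase and washing, I'll put cells directly into normal and heat-inactivated serum. I want the one-hour and three-hour counts divided by the initial count, on several days. The highest value in normal serum decides what I write.

I should also request mice. Five days of colonization with our strain alone would give me fresh pellets to suspend, clear gently, wash and assay. I mustn't culture them first, since that could erase their gut-adapted state. I expect them to resemble the M9 cells, but the evidence is thin enough that I want to check.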